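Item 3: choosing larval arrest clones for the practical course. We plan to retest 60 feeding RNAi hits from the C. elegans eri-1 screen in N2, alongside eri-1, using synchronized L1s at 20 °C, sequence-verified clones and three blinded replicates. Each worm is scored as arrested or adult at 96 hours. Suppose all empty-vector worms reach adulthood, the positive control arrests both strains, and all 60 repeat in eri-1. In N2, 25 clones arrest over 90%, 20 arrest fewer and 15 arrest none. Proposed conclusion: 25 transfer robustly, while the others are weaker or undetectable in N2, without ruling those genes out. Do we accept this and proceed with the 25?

The eri-1 mutation enhances RNAi, so a set of hits found in that background is expected to lose some strength in N2. A split into 25 strong, 20 partial and 15 inactive clones fits that biology. What matters for the course is whether any of the 25 could look convincing here and then disappoint in students' hands.

The most plausible route would be slow growth mistaken for arrest, since scoring uses two categories and one time point. At 20 °C, however, fed L1s normally reach adulthood in under three days, so a worm still larval at 96 hours is more than a day behind. Some such worms might eventually mature, but a class scoring at the same time would see the same clear phenotype, and the conclusion makes no claim about permanence. Young progeny could also be mistaken for arrested founders by 96 hours. Yet empty-vector plates would carry plenty of progeny, and their blinded scoring as entirely adult shows that the generations were being distinguished.

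Selecting the best performers can exaggerate their strength, and a clone just above 90% might fall slightly below it next time. With three replicates behind the choice, a drop large enough to spoil a demonstration is unlikely. Sequence verification excludes mislabelled clones, while synchronization removes starting age as an explanation for the larvae that remain.

The other 35 clones offer more room for misinterpretation. Inactive bacterial stocks cannot explain them, because all 60 worked in eri-1 alongside, and the positive control shows that this N2 stock responds to feeding RNAi. Their weaker effects could reflect insufficient knockdown or an interaction with the eri-1 background. The experiment does not separate those possibilities, but the proposed wording only describes the response in N2 and explicitly leaves the genes open. Resolving the cause would not alter which clones suit the practical.

The conclusion stays within the evidence, and the selection tests the very behaviour the course needs. Accept it and proceed with the 25.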